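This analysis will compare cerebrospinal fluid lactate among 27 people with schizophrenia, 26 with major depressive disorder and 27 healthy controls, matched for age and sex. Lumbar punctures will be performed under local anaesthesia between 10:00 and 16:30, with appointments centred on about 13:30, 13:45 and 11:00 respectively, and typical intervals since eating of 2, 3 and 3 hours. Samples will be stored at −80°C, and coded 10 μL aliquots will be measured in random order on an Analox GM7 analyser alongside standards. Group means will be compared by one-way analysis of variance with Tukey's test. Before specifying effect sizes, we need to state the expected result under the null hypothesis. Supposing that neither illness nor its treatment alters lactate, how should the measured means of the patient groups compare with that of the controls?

Let's imagine that we find a group difference that isn't due to illness or treatment, even though the standards read correctly. Coding and random order protect us against analyser drift, so we would have to look at what happened before the aliquots reached the bench.

The clearest candidate is the clock, since patients are sampled about two and a half hours later than controls. How much would that have to matter? CSF lactate is roughly 1.6 mmol/L, with a between-person standard deviation of roughly 0.2 to 0.3. With these group sizes, Tukey's test needs a difference of around 0.15 mmol/L, so lactate would have to move by about 10% between late morning and early afternoon. Brain lactate does change between sleep and waking, but everyone here is sampled during the waking day, in overlapping hours, and lumbar fluid responds slowly and smooths brief fluctuations. A shift of a few hundredths is conceivable, but one that large is unlikely.

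We can also ask about meals, since the schizophrenia group has typically eaten an hour more recently. Eating raises blood glucose and, modestly, blood lactate. However, CSF lactate largely reflects production within the nervous system and follows blood lactate only weakly, so two hours against three should contribute little.

Finally, we could have lactate forming in the tubes before freezing, which the standards would never reveal. Normal CSF contains very few cells to make it, though, and lactate is stable at −80°C. We would need bloody samples or substantial delays concentrated in one group, and nothing here suggests either.

Under the null, then, we expect both patient means to be approximately equal to the control mean, differing only by sampling variation. We can specify expected differences of zero, with about a 5% chance of any significant Tukey comparison at the usual threshold.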